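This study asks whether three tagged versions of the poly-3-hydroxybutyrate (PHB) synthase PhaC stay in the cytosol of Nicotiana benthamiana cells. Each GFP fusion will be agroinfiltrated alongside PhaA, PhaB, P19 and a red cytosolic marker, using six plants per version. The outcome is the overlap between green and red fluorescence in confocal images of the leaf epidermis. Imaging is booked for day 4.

The outcome here is fluorescence from the enzyme itself, so no polymer has to accumulate. Early sampling misleads when cytosolic PHB is being quantified, because the polymer can remain undetectable at days 3–5. Such measurements call for re-infiltration on day 5 and harvest on day 13. Our signal follows protein expression, which is strongest early and then fades. We will therefore infiltrate once and image on day 4 as booked, using fixed microscope settings. We will calculate green–red overlap for each cell, average it within plants and compare the three fusions.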